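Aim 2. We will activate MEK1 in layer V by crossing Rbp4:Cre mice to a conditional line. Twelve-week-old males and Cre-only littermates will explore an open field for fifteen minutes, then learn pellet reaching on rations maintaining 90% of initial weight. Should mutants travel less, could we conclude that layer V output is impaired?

Review. This aim lets one marker define which cells are altered throughout an animal. Markers earn their reputations in a few tissues and often label other cells elsewhere. CD14 serves to discard monocytes from blood analyses, yet in human liver it discards genuine T cells too.

Rbp4:Cre also recombines in liver, which enlarges when MEK1 is activated. Cre-only littermates escape this, so sluggishness from illness could be blamed on cortex.

Report shorter distances as lower spontaneous activity, possibly systemic. A layer V claim needs a brain-restricted manipulation. Please also drop the rationing, because these mutants can sicken and die under even mild restriction, for reasons not established. Remove chow for only 2-4 hours before one daily 5-minute session, treat controls identically, and check body condition daily.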